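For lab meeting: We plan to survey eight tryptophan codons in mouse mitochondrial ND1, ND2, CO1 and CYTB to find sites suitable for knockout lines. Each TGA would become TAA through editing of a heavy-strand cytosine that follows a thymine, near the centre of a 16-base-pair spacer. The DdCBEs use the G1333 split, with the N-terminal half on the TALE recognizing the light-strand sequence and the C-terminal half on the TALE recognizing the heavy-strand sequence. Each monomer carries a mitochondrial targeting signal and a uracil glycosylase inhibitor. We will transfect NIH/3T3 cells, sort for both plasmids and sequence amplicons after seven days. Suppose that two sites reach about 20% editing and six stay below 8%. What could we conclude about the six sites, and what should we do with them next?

It's tempting to call the six sites poor targets, but let's see what else could hold them below 8%.

The chemistry fits. Opposite each TGA, the heavy strand reads TCA, giving DddA its preferred thymine before the cytosine, and editing gives TAA. The two successes show that the targeting signals, deaminase halves and glycosylase inhibitor can work in these cells. Sorting makes poor delivery unlikely, although individual TALEs could still bind or express badly.

Could we be losing edited cells? Truncating mutations usually need high heteroplasmy to impair respiration, so strong selection within seven days in rich medium is unlikely. Nuclear copies of mitochondrial sequence could dilute the signal, but mtDNA greatly outnumbers them.

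That leaves something we held constant as though it made no difference: which TALE carries which half. The arrangement affects how the reassembled deaminase sits on the helix, and therefore which strand and positions it reaches. A central cytosine in a 16-base-pair spacer is a reasonable target, but it may be well placed for one orientation and poorly placed for the other. Because we tested only one, we can't separate a difficult site from an unsuitable editor. Even the two sites at 20% may not be at their best.

So we can conclude only that these six constructs edit poorly under these conditions, and we shouldn't discard the sites. We should keep the TALEs and spacers and swap the halves, putting the C-terminal half on the light-strand TALE and the N-terminal half on the heavy-strand TALE. We'd then compare both orientations side by side at all eight sites, using the same sort and seven-day readout.

We can be confident that the survey doesn't rule these sites out, and moderately confident that swapping will rescue some. Before choosing pairs for knockout lines, we should check bystander and mtDNA-wide off-target editing.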